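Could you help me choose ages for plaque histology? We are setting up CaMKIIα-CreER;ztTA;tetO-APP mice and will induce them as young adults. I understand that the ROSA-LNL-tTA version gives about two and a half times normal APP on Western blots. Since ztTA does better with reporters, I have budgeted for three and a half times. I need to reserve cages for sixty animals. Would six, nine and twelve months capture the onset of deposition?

Confirm that the cross makes human APP before reserving cages. With this driver, ztTA may produce none despite its reporter performance, so discard the scaled estimate and start with ROSA-LNL-tTA. That preference has limited evidence behind it, so blot about four triples two weeks after induction, using 6E10 with positive and nontransgenic controls, then Y188 for total APP.

Even success means only two- to threefold APP, whereas plaques within a year usually need five- to tenfold, depending on the mutations. Choose ages, or another model, once you have measured the level.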